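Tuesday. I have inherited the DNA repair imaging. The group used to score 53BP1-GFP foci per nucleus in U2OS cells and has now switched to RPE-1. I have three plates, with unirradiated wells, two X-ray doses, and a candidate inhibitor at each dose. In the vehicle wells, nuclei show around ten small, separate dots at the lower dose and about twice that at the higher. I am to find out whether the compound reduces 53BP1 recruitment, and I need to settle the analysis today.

Each dot arises as 53BP1 collects around a DNA break, so my score depends on those sites staying distinguishable. If the protein pooled into one or two big bodies, an inhibitor could shrink and dim them without changing their number. I would then need total focus area and intensity relative to the surrounding nucleoplasm. But these nuclei have many separate dots, and more damage gives more of them. I will keep foci per nucleus, average it by well, and compare compound with vehicle at each X-ray dose across the three plates.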